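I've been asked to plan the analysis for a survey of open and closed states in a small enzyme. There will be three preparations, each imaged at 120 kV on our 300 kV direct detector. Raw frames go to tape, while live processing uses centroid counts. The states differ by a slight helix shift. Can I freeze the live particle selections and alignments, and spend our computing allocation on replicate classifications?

Every replicate would inherit one early estimate, in which the middle of a signal stands for its source. Where weak signal extends to one side, the two part company. Repeating a later analysis won't expose that error, because every repeat gets the same degraded input.

For us, the vulnerable signals are events of five or more pixels, perhaps a quarter of the electrons at this voltage, depending on the sensor. Their centroids are pulled off target, probably by backscattered charge. Noisier fine detail means poorer alignment of a small particle, so I could reject usable particles and merge two real states. Freezing the live results would preserve those mistakes even if I improved the images later.

Recounting therefore goes first in the schedule. For large events, choosing the brightest pixel is clearly better than taking the centroid, and an even 1/N across all N pixels is better than either. I'll use the even rule, with centroids for smaller events. On the first dataset I'll verify the five-pixel boundary, then check signal-to-noise against plain centroid counting with alignments fixed. After that, all three preparations will go through the same recount and fresh processing from motion correction onward. Only then will I freeze selections and start the replicate classifications.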